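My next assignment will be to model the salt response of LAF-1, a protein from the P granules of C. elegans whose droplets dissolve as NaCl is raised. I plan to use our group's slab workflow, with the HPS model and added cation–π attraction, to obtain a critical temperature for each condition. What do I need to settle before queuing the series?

I should first run replicate slabs with the Coulomb term on and off, and compare their critical temperatures. Writing the energy as U = U_HPS + U_cation–π + χU_DH, with U_DH the Debye–Hückel term, that means χ = 1 against χ = 0 at the same low-salt screening length. The replicates will tell me whether a difference exceeds the noise.

My reason is full-length FUS. Its real condensates also dissolve in salt, yet in this model its critical temperature is statistically the same without the Coulomb term and barely shifts with twice the usual weight. Salt sensitivity at the bench therefore doesn't guarantee that a default scan will show anything. For FUS, the remedy is a low-salt reference at χ = 4, which adds around 4% to the critical temperature.

Whether LAF-1 shares that insensitivity is an open question, so the comparison will choose my starting point. If deletion clearly lowers its critical temperature, I'll begin with χ = 1. If deletion makes no difference, I'll try χ = 4 first as the low-salt reference, changing only the prefactor.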